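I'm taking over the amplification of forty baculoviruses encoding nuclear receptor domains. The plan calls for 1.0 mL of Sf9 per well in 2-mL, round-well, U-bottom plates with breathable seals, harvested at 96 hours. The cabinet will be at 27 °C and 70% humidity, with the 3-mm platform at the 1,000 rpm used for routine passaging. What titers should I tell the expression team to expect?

Evaporation is the first thing anyone asks about small cultures, but four days under a seal at this humidity is within the accepted range.

What bothers me is that the speed is justified by the cells going in, while the product depends on what they turn into. Particles stay dispersed only while the liquid lifts them as fast as they fall, and their rate of fall follows diameter squared. Success before they enlarge tells me little about afterward.

If infection widens my Sf9 by a quarter, they will descend about 60% faster. At the passaging speed, I should expect sediment and inconsistent titers. I can't put a number on the loss, but the team could receive weak stocks and write off receptor domains that were merely underdosed.

Although 1,000 rpm sounds vigorous, it is too cautious here. Infected Sf9 need about 1,200 rpm in these wells on a 3-mm orbit, a value known from practice that I couldn't have calculated from cell size. I'll set it from the start and hold it through harvest. When a spare infected well shows swelling, I'll stop the platform, look for sediment at once, and count the upper liquid before and after resuspending. The counts should agree. Provided that they do, I'll give the team a provisional estimate of above 10^8 TCID50/mL, and confirm it by titrating alongside a flask control.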